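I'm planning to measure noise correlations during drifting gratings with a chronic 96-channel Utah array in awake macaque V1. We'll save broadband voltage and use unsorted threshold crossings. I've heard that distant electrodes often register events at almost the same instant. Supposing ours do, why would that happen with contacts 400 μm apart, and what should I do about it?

Expect it in this preparation. Without whitening across channels, many crossings fall within ±0.5 ms of crossings on other electrodes, and count correlations are broadly higher than after whitening.

The cause is unsettled. A likely explanation is that shared background voltage pushes several electrodes over threshold together, but hardware crosstalk could also do it. Whitening can suppress either, so your plan is the same.

High-pass at 300 Hz and subtract the across-channel median to get X, channels by samples. Decompose its channel covariance as C = EΛEᵀ and form W = EΛ^(−1/2)Eᵀ, regularizing near-zero eigenvalues. Mark 3σ crossings in WX, estimate C again from X without those events, and apply the recomputed W to all of X. Detect at 6σ of the whitened background and align to local minima. Discard deflections beyond 20σ, and keep the lower of any two minima within 0.2 ms.

This largely removes the coincidences, while most channels keep their firing rates and waveforms. Compute your grating correlations from the crossings detected after whitening.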